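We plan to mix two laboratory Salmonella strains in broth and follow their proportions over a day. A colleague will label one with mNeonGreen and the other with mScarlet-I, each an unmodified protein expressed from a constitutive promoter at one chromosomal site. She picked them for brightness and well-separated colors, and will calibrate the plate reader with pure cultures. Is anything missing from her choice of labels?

A culture's fluorescence comes from protein that its cells have made and not yet lost. Degradation tags speed that loss, and in one Salmonella strain, AAV and LVA tags that work on plasmids leave single-copy reporters invisible to a plate reader. Labs differ on this, so anyone using those tags should test untagged, AAV and slower ASV versions at their locus.

Her proteins carry no tag, however, and stable labels suit her purpose. Brightness and color are the right criteria, and she should build both strains as planned.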